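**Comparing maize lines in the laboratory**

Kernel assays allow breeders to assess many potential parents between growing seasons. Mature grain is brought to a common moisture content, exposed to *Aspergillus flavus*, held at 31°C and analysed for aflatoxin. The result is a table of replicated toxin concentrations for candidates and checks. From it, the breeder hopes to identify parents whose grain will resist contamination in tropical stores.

Such a table describes resistance at one temperature only. At 35°C, a kernel's defences can fail while the fungus remains highly productive, erasing a resistant line's entire advantage. Evidence for this comes from few lines, so check each candidate directly.

Assay living, undamaged kernels at 31°C and 35°C side by side, adjusting the upper setting to local storage records and keeping everything else equal. If space is short, give only the finalists the second screen. Judge each line by its worse toxin mean, and seek new germplasm if none withstands the heat.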